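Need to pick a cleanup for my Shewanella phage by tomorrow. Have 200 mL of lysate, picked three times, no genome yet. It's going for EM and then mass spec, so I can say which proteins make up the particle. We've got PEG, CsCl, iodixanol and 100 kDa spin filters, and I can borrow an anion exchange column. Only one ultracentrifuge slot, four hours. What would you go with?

I'd use PEG followed by a CsCl step gradient, which separates most tailed phages well from the membrane vesicles Shewanella sheds.

- Today, treat with DNase and RNase, clarify, and precipitate overnight at 4 °C with 10% PEG 8000 and 1 M NaCl. Pellet at 10,000 g and resuspend in SM, skipping chloroform.
- Layer over 1.3, 1.5 and 1.7 g/mL CsCl and spin at about 150,000 g for three hours.
- Dialyze the band stepwise into SM, then titer it.

Tonight, titer an aliquot after a few hours in CsCl, diluting gradually. If it drops tenfold, use 20 to 45% iodixanol, which is gentler but less clean. Anion exchange needs optimizing, and spin filters retain vesicles.

Save some of this prep for sequencing, because you'll need its genome to identify the peptides. Assemble de novo and check every viral contig before assigning the proteins to one phage, since picking, banding and EM can all miss a second, similar-looking one.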